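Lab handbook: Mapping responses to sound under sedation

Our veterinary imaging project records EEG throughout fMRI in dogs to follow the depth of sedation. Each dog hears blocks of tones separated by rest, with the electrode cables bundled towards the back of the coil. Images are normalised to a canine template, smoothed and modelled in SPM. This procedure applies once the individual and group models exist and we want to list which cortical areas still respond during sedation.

Never list an area as unresponsive until you know it was analysed. EEG equipment, probably its cabling, can darken images locally, and SPM by default discards voxels that fail to exceed 80% of the global mean in every volume. The first two steps matter most.

1. Overlay each dog's mask and the group mask on the anatomy, and calculate the fraction of each target area included. A hole in one dog becomes a hole for all, whatever statistical threshold you choose.
2. Examine every mean functional image. Dark patches that line up with holes and cables point to the equipment. If brightness and coverage are intact, no correction is needed.
3. If excluded cortex still carries signal, take each dog's normalised, smoothed mean, M, and average these to make G. This provides a common reference.
4. Compute C = G / M voxel by voxel, leaving out near-zero denominators because they produce enormous factors. Multiply all of that dog's smoothed volumes by C.
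5. Refit the individual and group models, because the old contrast images hold no estimates for discarded voxels.
6. Inspect the new masks. Darkening common to all dogs survives rescaling, so if holes persist, lower the intensity threshold, supply an explicit brain mask and fit again.
7. Regress the dogs' response estimates on regional attenuation, 1 − M / G. A relationship suggests a lingering artefact, while its absence in a few animals offers little assurance.
8. Compare temporal signal-to-noise ratio between hemispheres, since rescaling enlarges noise along with signal. Only then test any side difference, using homologous areas with matched coverage.
9. Record areas without usable signal as not assessable, so that nobody reads them as silenced by sedation.

Support for rescaling is slim and comes from people, and it has not been shown to beat changing the mask. Use steps 6 and 7 to judge it on our setup.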